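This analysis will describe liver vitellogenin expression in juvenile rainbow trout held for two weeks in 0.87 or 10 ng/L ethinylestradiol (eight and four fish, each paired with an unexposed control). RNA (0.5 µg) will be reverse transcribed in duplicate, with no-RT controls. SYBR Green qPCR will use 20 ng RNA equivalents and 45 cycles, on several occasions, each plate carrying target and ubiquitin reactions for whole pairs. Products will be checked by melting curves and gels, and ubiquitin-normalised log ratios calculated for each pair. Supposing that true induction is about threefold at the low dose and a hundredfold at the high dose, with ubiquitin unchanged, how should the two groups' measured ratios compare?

Amplification is spread over several occasions, so the placement of samples on plates matters. Differences in reagent mix or threshold setting can shift Cq values between runs by roughly a few tenths of a cycle to a cycle, which is appreciable beside the 1.6 cycles expected for threefold induction. To create or hide induction, however, that shift would have to fall differently on exposed and control fish. Here each pair shares a plate for both vitellogenin and ubiquitin. A shift affecting the whole plate, or either assay on it, therefore subtracts out when that pair's log ratio is calculated. Small differences in amplification efficiency could stretch or compress the ratios modestly, but could not close the gap between these doses.

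The measured ratios should therefore track the true induction. With efficiency near doubling per cycle, the low-dose pairs should average about 1.6 on a log2 scale, or threefold, and the high-dose pairs about 6.6, or a hundredfold. The groups should differ by about five cycles, making the high-dose ratio roughly 30 times the low-dose ratio.

Each group will be reported as a geometric mean with a confidence interval, using the pair as the unit and averaging the duplicate reverse transcriptions. Variation among fish may put individual low-dose pairs near a ratio of one, while the high-dose response should be unmistakable even with four pairs. Ratios from different occasions can be pooled directly.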